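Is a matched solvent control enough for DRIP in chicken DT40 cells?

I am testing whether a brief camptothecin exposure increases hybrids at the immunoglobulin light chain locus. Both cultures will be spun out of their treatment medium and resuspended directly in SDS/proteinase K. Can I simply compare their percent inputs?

Matched, immediate lysis is standard, but here it selectively damages the treated sample. Detergent turns drug-trapped topoisomerase I into lasting nicks, apparently allowing adjacent R loops to unravel during extraction. A real increase can disappear.

Wash both cultures with PBS, resuspend in warm drug-free medium, and allow about 15 minutes in total for DNA resealing before adding SDS. Keep that time equal, then make your comparison. The interval comes from human cancer lines, so check in DT40 that it reveals greater induction than immediate lysis does.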